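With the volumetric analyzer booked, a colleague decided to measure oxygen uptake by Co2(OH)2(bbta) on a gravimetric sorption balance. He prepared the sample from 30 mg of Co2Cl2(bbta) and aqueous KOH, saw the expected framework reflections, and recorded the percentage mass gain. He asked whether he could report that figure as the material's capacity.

The sample was made in KOH, which can deposit significant Co(OH)2 without erasing the framework reflections. A balance counts that impurity in the starting mass, shrinking the percentage gain. He should convert another 30 mg under milder conditions, using three 24-hour soaks at room temperature, each in a fresh 30 mL of 1 M aqueous ammonia. After washing and activation, he can measure again. Because the advantage has not appeared uniformly across labs, he should compare both powders for Co(OH)2 peaks and low carbon and nitrogen before reporting.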